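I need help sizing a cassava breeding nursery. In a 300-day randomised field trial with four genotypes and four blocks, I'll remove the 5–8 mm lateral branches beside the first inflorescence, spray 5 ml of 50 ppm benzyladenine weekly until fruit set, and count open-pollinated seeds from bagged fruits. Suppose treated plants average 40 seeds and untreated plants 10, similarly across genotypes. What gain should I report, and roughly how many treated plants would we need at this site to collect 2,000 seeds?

Removing the young branches keeps the first inflorescence from aborting, while benzyladenine increases the proportion of female flowers. Could rescued flowers give poor seed? Pruning relieves competition before seeds form, and pollination and seed filling then proceed normally, so there is little reason to expect that. Viability would have to fall to a quarter of the control level to erase your advantage.

Report a **fourfold seed yield** for the combined treatment, which is 30 extra seeds per plant or a 300% increase. Collecting 2,000 seeds at this site should take **about 50 treated plants**, compared with 200 untreated. Planting roughly 60 would allow for ordinary losses and variation.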